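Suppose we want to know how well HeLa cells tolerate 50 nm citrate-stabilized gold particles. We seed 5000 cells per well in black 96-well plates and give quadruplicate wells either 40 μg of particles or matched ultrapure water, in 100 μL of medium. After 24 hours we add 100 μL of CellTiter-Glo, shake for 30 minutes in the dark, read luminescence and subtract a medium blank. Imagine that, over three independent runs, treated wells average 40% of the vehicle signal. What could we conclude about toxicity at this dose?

CellTiter-Glo reports ATP only if light is produced and escapes equally well from treated and control wells. Here the particles are never removed, and 50 nm gold absorbs strongly around 530 nm, overlapping the luciferase emission near 560 nm. Subtracting a medium blank corrects for added background, but not for lost light.

The amount of gold makes this important. Each well holds 40 μg in a final 200 μL, or 200 μg/mL, at a depth of about 0.6 cm. As a rough estimate, that gives an absorbance of 3 at the plasmon peak and around 1 to 2 over much of the emission band. For light generated throughout a black well, an absorbance of just 1 lets about 40% escape. Aggregation and settling would alter that figure, but attenuation could readily explain the entire decrease, and it would recur in every run.

Gold might also adsorb or inhibit luciferase. This is probably secondary, because serum proteins, if present, will already have coated the particles.

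The result therefore does not show a 60% loss of viability, and fully healthy cells could give the same reading. Much of the drop is probably optical. To measure that contribution, add 40 μg of particles to untreated cells immediately before the reagent, and compare ATP standards with and without particles preincubated in medium for 24 hours. Toxicity at this dose remains undetermined until the signal is corrected or viable cells are counted directly after washing.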